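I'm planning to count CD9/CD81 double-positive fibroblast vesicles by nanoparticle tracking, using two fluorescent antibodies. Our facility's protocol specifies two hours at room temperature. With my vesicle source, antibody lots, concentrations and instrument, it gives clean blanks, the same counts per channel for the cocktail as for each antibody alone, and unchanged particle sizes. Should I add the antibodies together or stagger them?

Whenever two probes occupy one tiny particle, I ask whether either hides the other, because separate targets don't guarantee independence. Fluorescent concanavalin A, for instance, can almost abolish detection of MitoLite Deep Red when both are added to vesicles at once, for reasons still unproven. That pair needs MitoLite first and a comparison with single stains.

Such interference spoils a count by making labeled particles drop out of a channel when the second probe is present. Your cocktail gives the same counts as each antibody alone, under the very conditions you will use, so staggering has no loss to repair. Add them together and follow the facility's two-hour protocol.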